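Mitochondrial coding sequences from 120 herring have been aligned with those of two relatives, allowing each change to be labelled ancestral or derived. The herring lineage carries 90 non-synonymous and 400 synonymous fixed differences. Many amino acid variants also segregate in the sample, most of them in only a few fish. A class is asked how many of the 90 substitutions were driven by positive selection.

**1. Why not simply use variants at 15–75%?**

Mitochondria lack recombination, so sweeps can drag mildly harmful mutations to fixation. High-frequency variants record this relaxed constraint, and omitting them tends to count passengers as adaptive. Here a = 90 − 400R, where R = non-synonymous polymorphisms/(synonymous polymorphisms + 1) within the window. Understating R by 0.05 adds 20 spurious adaptations.

**2. How is the regime diagnosed?**

Calculate R for low (below 15%), medium (15–75%) and high (above 75%, unfixed) derived frequencies. Within each class, average i × (number of variants carried by i fish) over every i, including zeros, giving non-synonymous WA and synonymous WS. Bootstrap whole sequences for intervals on:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all)

**3. Which window follows?**

Clearly positive D1 with a positive 15–75% estimate suggests hitchhiking, so include everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so keep 15–75%. Strongly negative D2 with non-positive D3 indicates background selection, where both windows can underestimate heavily, whatever D1 shows. Always report both.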